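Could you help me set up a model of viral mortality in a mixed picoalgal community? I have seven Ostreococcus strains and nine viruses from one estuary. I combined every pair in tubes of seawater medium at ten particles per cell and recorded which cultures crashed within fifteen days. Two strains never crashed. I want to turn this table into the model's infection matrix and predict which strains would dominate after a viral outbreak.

A model built straight from that table would make those two strains immune and probably declare them the winners, although your viruses may be able to kill them. Strains that survive in tubes can still clear in soft agarose, even when the liquid dose was generous. Check the matrix first.

1. Rerun all pairs in tubes and on 0.15% agarose lawns, keeping starters, lysates, lighting and temperature the same. Retain the tubes, as a few pairs may lyse only there.
2. Grade duplicate 3 µl spots on day seven. Track the tubes for fifteen days as infected fluorescence divided by control fluorescence.
3. Calculate ln(final/initial virus concentration), since a green culture can still produce virus. Confirm rises by titration on the isolation host against a cell-free control.
4. Repeat conflicting pairs with serial dilutions. Individual plaques indicate replication, whereas concentrated lysate might clear cells without it.
5. Keep separate matrices for plate lysis, liquid lysis and production, and see whether your predicted winners change between them.

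These assays cannot tell you which matrix best represents the estuary, so present the alternatives.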